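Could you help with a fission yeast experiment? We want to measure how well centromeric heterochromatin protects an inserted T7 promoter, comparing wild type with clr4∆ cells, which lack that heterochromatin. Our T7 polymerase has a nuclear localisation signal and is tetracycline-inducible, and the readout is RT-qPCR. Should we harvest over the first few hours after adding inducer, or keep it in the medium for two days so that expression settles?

Two days is a long time to leave a triggered process unwatched. While expression settles, other things can change too, including the very difference you hope to measure. Immunologists meet this when they trap interferon inside stimulated monkey cells for staining: if they block secretion late, a short burst has already left the cells, and the animal seems barely to respond.

Your inducer starts the clock, and the advantage of heterochromatin over open chromatin may be the short-lived quantity. If wild-type cells gradually admit the polymerase, you would underestimate their protection. That is only a suspicion, because fission yeast builds its heterochromatin differently from budding yeast.

In budding yeast, however, silenced chromatin does block T7 polymerase strongly and then leak. Repression is about 200-fold two hours after galactose is added to raffinose cultures, and about 2.5-fold after continuous growth in galactose. So take your first option. Grow cells without inducer, sample at 0, 0.5, 1, 2, 4 and 8 hours, and immunoblot the polymerase in both strains. Add one two-day sample, which should give a smaller ratio if escape occurs. Base your comparison on the earliest time with a strong clr4∆ signal, and state that time.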